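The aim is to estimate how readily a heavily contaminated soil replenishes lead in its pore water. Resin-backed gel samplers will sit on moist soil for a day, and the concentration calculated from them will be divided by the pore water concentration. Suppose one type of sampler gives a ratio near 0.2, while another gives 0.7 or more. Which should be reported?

**Check the resin.** In such soil, diffusive gradients in thin films (DGT) samplers give about three to ten times more Pb with TK100 than with Chelex.

**Likely cause.** TK100 trades protons for cations, which probably acidifies nearby soil and releases Pb. An offset between methods or runs could account for a threefold gap, but mobilization best explains ratios above 1.

**Diagnosis.** Before blaming TK100, deploy both types in a stirred, pH-buffered Pb standard and correct any calibration error. Next, pair them in the soil and measure pH at each face. A gap with acidification at TK100 favours Chelex, a gap without it leaves the cause open, and agreement allows either.

**Measurement.**

1. Bring sieved soil to 100% water holding capacity. Incubate for 24 hours, then deploy triplicates for 24 hours, keeping everything at 24 °C.
2. Elute Chelex for 24 hours in 10 mL of 1 M HNO3. Pass TK100 through successive 10 mL portions of HCl: 0.01 M for 1 hour, 2 M for 24 hours and 6 M for 24 hours. Measure Pb in the last.
3. Find the bound mass, m = ce(Vlayer + Veluate)/fe, from the eluate concentration and the resin layer and eluate volumes. Recovery, fe, is 0.95 for Chelex and 0.56 for that TK100 fraction.
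4. Calculate cDGT = mΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A the window area and t the time.
5. Divide by the pore water concentration to obtain R. Unless there is a measurement error, R above 1 indicates mobilization. A lower value does not rule it out.

**Resolution.** Do not rescale TK100 results by a fixed factor, because weak buffering may widen the gap. Keep that resin for Sr and combined Sr and Pb isotope work. By default, report the Chelex ratio, which is the best starting estimate although not a proven true value.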